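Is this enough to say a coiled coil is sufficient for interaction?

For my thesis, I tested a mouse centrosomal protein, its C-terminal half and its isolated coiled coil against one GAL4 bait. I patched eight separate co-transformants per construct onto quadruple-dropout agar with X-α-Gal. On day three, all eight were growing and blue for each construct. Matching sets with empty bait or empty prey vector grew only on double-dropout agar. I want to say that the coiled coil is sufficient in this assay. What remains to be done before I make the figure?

Your reading is sound, and you can finish at the usual scale.

Colony numbers become a concern when a real interaction turns on the reporters in only a small share of co-transformants, sometimes around 5–20%. A handful of picks can then all fail, and a binding fragment gets labeled a nonbinder. That situation calls for scoring 50–100 colonies one by one. In your experiment, eight of eight responded for every construct over clean controls, and your claim depends on no negative fragment. A larger count would not change the call.

I would finish it this way.

1. Repeat the transformation independently, as you would for any thesis result. Include the three pairs, the bait with empty prey vector, and each prey with empty bait vector.
2. Select on medium without tryptophan and leucine, and again take about eight separate colonies per combination.
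3. Patch each lightly onto that medium and onto your reporter agar. The first plate shows that the cells are viable, and a light inoculum keeps a lump of transferred yeast from passing for growth.
4. Photograph tests and controls together on day three, counting a patch only if it both grows and turns blue.
5. Put both plate types in the figure, with positives over viable colonies beside each construct and the two transformations listed separately.
6. If the repeat agrees, state that the coiled coil is sufficient for interaction with the bait in the yeast two-hybrid assay.

Keep the wording to sufficiency. You have not tested whether the coiled coil is necessary, because all three constructs contain it. Equal colony counts also do not show equal affinity. If you later want to claim direct binding outside yeast, a pull-down with purified proteins would address that, but your present statement does not require one.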